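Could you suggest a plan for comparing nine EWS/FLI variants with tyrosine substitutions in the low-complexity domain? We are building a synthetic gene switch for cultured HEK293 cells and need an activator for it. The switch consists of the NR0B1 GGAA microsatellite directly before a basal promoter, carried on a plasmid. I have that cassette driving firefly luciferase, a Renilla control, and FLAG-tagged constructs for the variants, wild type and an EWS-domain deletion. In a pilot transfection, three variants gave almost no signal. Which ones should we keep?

An isolated-repeat reporter measures whether the repeat alone is enough for a protein to activate transcription. That becomes a problem when you want to judge a mutant's activity at natural genes. A mutant can look nearly dead on the isolated repeat, match wild type on the native promoter, and partly activate endogenous targets. The evidence for this is narrow, but it justifies using both reporters for that kind of question.

Your switch, however, is itself a repeat before a basal promoter. It has no native flanking DNA, and your reporter already tests the arrangement you will use. Go ahead with the usual assay.

1. Transfect HEK293 cells with the firefly cassette, Renilla and each variant. Include wild type, empty expression vector and the EWS-domain deletion. Keep total DNA constant and repeat on independent days.

2. Check protein levels with a FLAG blot. Adjust plasmid amounts until levels are comparable, since poor expression could explain your three low signals.

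3. Calculate fold induction, F, as firefly/Renilla divided by the same ratio with empty expression vector.

4. Calculate relative activity as (F_variant − 1)/(F_wild-type − 1). This puts no induction at zero and wild type at one.

5. Set the inactive range from replicate variation in the deletion control. Drop variants that stay within it despite adequate expression.

6. Test the remaining variants on the basal promoter without the repeat. Induction should fall if they are acting through the microsatellite.

7. Keep the repeat-dependent variants that reproducibly give the output your switch needs.

You do not need a native-promoter reporter or rescue in sarcoma cells to make this choice, because success in either would not make a variant work on your cassette. If the three weak variants remain at background, record them as unable to drive this switch and move on.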